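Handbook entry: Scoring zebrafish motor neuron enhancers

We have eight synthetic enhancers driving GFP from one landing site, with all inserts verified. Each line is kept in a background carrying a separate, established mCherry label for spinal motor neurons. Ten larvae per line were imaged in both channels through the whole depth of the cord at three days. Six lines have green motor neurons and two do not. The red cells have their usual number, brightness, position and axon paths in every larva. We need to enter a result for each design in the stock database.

Score these lines directly from the existing images. A blank GFP channel is ambiguous when nothing shows that the target cells are present, because a line that has lost those cells or changed their identity looks just like one with a silent enhancer. Verified inserts and glowing sister lines cannot tell these apart, so such a line would need staining for an independent marker. Here the mCherry label, which does not depend on the test enhancer, already shows normal motor neurons in the very larvae being scored. No extra stain is needed.

1. Outline the motor neurons in the red channel, using the same spinal segments in each larva. Choosing cells this way keeps GFP brightness from influencing which ones are measured.

2. Read GFP within those outlines through the full stack. A single plane could miss expression confined to a few cells.

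3. Compare the signal with the background in larvae lacking the GFP construct, imaged at the same settings. Autofluorescence can otherwise pass for weak activity.

4. Enter the six lines with GFP in red cells as active, and note any green cells elsewhere. Activity in the target and specificity for it are separate properties.

5. Enter the other two as having no detectable activity at three days. Include the age, since these images say nothing about earlier or later expression.

6. Give the success rate as active lines divided by all tested lines, which is six of eight, or 75%. Both negatives are interpretable, so no line needs to be listed as unresolved.

7. For each negative, write, "No GFP was detected in mCherry-positive spinal motor neurons in any of ten larvae." This tells the next user of the stock that the cells were seen and how many animals were examined.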